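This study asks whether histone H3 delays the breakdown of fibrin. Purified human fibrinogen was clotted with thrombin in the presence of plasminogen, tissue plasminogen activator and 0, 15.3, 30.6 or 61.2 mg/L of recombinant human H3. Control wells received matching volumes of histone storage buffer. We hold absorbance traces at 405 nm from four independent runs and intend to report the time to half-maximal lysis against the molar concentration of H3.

We will convert the doses directly. That would be unsafe with arginine-rich calf thymus histone (type VIII-S), which can consist largely of H4 and H2 variants and must be reported by mass as mixed core histones. Our wells received recombinant H3, so no co-purified thymus histones contribute to the dose, and no composition correction is needed.

Dividing mg/L by 15.3 kDa gives 0, 1, 2 and 4 µM. We will regress lysis time on concentration, treating run as a block, and report the estimate and its confidence interval as an effect of H3.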